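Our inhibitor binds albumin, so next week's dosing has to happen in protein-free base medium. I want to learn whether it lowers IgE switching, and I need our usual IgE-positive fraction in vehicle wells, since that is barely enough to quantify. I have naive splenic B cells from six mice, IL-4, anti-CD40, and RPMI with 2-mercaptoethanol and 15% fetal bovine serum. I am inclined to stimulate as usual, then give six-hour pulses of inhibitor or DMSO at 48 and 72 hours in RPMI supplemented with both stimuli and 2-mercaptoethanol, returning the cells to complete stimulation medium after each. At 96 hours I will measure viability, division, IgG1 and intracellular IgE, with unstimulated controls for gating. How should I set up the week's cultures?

Medium that is nominally protein-free still contains whatever comes over with the pellet. Fifteen percent serum supplies roughly 50 µM albumin, so a 5% carryover leaves about 2.5 µM, potentially enough to bind much of a low-dose inhibitor. Two washes bring that into the low nanomolar range, although they add handling and cell loss.

Thorough washing makes the pulses harder on the cells, however. Keeping IL-4, anti-CD40 and 2-mercaptoethanol does not replace the lipids, transferrin and protective proteins in serum, and dilute IL-4 adsorbs to plastic without a carrier. Twelve hours is only an eighth of the culture, but it is a quarter of the final two days, when the cells divide fastest. With cycles of roughly eight to twelve hours, slowing during each pulse and recovery could cost half a division or more.

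That modest delay matters because switching is linked to division, and IgE appears mainly in the latest generations. Shifting the whole population back slightly removes a disproportionate share of that tail. If IgE frequency doubled per generation, for example, one lost division would halve the signal while viability and IgG1 could still look respectable. Matched DMSO wells keep the comparison fair, but cannot rescue a baseline that is already barely measurable. Harvesting later might restore it, at the price of more death and more time for inhibition to wear off.

IgE captured on CD23 could also make unswitched cells look positive, but the medium changes remove much of the secreted antibody, making this a lesser concern.

Loss of a quantifiable vehicle signal is a substantial risk, though its size is uncertain, so the six-mouse experiment should wait for a four-day pilot. Use cells from one mouse to compare uninterrupted culture with twice-washed DMSO pulses of two and six hours at the planned times, reading IgE and division at 96 hours. Then dose the remaining preparations, freshly isolated if possible, using the longest pulse that preserves the usual IgE fraction, and hold off if neither does.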